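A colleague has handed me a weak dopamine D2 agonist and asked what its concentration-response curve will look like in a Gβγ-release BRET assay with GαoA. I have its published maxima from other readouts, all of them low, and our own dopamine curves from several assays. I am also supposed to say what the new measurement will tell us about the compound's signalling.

The signal arises when active receptors turn over G proteins and freed Gβγ binds a sensor. Each receptor can activate many G proteins, and D2 couples especially well to GαoA, so slight activation can fill the sensor's range. Nudging the published maximum upward would miss that.

I will look at dopamine first. If its EC50 is a few nanomolar here and fifty to a hundred times higher for GRK2 recruitment, I should predict 95-100%, even for a compound that looked silent in cAMP. Its EC50 should shift less than dopamine's.

Not every lab finds this, so I need to check with aripiprazole alongside, testing to 10 µM and letting the maxima float.

A full plateau would tell me little about efficacy. For that I want Gαi1 or arrestin, read at the same time point. For bias, I will fit the operational model to each pathway, sharing system maximum and slope, to obtain log(τ/KA), the log ratio of efficacy to functional dissociation constant. After subtracting dopamine's value, only a significant difference between pathways counts.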